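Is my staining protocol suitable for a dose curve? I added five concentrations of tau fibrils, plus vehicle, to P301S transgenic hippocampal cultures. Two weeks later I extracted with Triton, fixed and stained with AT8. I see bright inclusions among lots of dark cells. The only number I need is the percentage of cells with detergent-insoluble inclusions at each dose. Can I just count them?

Yes. Count blind, with identical settings. Insoluble aggregation is your endpoint, so extraction suits it.

Trouble arises when dark neighbours become healthy controls for function, because extraction can hide widespread seed-induced AT8 staining. Then you would compare them with unseeded P301S cultures and pilot unextracted AT8, scoring early pathology if it tracks seeding and otherwise using MC1, pFTAA or extraction. Your count makes no claim about those cells' health.

Staining results vary among labs, so check that your vehicle wells are essentially free of inclusions, and go ahead.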